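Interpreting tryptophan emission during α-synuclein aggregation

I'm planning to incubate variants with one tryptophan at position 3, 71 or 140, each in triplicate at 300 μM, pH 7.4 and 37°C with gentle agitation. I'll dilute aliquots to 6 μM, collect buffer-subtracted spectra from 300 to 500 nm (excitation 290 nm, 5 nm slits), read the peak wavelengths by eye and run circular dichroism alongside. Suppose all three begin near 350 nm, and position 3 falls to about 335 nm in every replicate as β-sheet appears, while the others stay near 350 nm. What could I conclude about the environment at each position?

Tryptophan emits near 350 nm in water and at shorter wavelengths in less polar surroundings, so we begin with three exposed probes, as expected for a disordered chain.

Could reading by eye create the shift? On a broad band we might misplace the maximum by roughly 2–3 nm. We would need about five times that error, in the same direction and only for one variant, to manufacture 15 nm. That is implausible, although we could overlook small shifts at the other positions.

We also need to ask which molecules are emitting, because each spectrum averages soluble and assembled protein. This matters most at position 71, which normally lies in the fibril core and where tryptophan could hinder assembly. Most of that variant would have to remain soluble to hide a large shift, and its own circular dichroism would reveal that.

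We can conclude that tryptophan 3 enters a less polar, probably partly buried environment as β-sheet forms, although it need not be in a β-strand itself. Tryptophans 71 and 140 remain, on average, in polar, water-exposed surroundings. That describes their aggregates wherever the matching circular dichroism shows substantial conversion, and it does not establish that the native valine 71 is exposed.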